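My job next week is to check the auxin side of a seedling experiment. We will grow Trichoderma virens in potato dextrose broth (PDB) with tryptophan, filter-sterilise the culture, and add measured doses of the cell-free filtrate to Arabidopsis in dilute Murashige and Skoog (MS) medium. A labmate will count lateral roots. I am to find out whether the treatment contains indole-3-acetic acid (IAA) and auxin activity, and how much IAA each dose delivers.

My first thought is to assay the PDB filtrate. Is there a reason not to? There would be if live fungus were growing on the plant medium. Some Trichoderma strains yield IAA in PDB with tryptophan but none detectable in liquid 0.2× MS, even though they branch roots on MS agar. In that design I would need cultures in both media and a measurement of the co-culture.

But our seedlings get cell-free filtrate. Everything the fungus contributes is made in PDB and is already in the bottle, so that bottle is the right sample. An MS culture would describe a preparation we never apply.

These are my steps.

1. I will take samples from the batch used for dosing, on the day of dosing, and keep them cold and dark. Uninoculated PDB with tryptophan, incubated and filtered identically, will be my blank and the seedlings' control treatment.

2. I will spike a portion of the blank with IAA to check recovery.

3. I will adjust 30 mL of each sample to pH 3, extract with 15 mL of ethyl acetate in darkness, dry the organic phase, and redissolve it in 50 µL of ethyl acetate.

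4. I will run 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). After spraying with van Urk and Salkowski reagents (1:3) and heating at 90°C for 7 min, I will compare position and colour.

5. For activity, I will give DR5::GUS reporter seedlings 10 µL of extract in 100 µL of MS broth for 24 h, beside solvent and IAA controls.

6. Since a spot and a reporter response cannot identify the molecule, I will have another aliquot confirmed and quantified by mass spectrometry. The delivered concentration is the filtrate concentration multiplied by the filtrate volume, divided by the final volume.

I will go ahead with the PDB filtrate and report the IAA supplied at each dose.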